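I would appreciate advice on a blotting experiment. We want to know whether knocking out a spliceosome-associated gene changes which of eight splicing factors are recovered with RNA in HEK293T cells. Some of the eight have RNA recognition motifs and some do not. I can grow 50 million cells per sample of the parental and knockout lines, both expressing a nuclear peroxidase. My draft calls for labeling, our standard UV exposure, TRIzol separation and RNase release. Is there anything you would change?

I would change the crosslinker. In HEK293T phase-separation blots, mild formaldehyde brings back much more protein than 254 nm UV at 400 mJ/cm², and a faint parental band leaves little room to see a decrease. You give up no specificity on the usual markers, because known binders still need RNase for release and histone H3 and actin are not enriched.

1. Label both lines for 1 minute before fixing them.
2. Add 0.1% formaldehyde for 10 minutes at room temperature, then 125 mM glycine for 5 minutes.
3. Separate the phases, and process each interphase with and without RNase.
4. Blot equal shares beside starting lysate, probing for your panel, H3 and actin.

Factors with RNA recognition motifs generally benefit less and can appear without any crosslinking, so do not reject them for showing up in an unfixed control.

A changed formaldehyde band could reflect altered association with another protein. Run all eight with formaldehyde, and take those that change into a UV capture with an uncrosslinked control before claiming direct RNA binding.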